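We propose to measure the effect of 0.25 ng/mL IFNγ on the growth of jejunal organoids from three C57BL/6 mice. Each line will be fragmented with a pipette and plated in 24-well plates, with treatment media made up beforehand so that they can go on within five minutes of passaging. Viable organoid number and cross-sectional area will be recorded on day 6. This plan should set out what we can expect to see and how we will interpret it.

The five minutes between passaging and treatment is the detail that matters most. That soon after mechanical disruption, an otherwise tolerated dose of IFNγ can reduce establishment. As proposed, treated wells could hold fewer organoids even if later growth were untouched. Fresh injury may leave stem cells briefly vulnerable, or more cytokine may get in before the fragments reseal or the matrix sets. Whatever the cause, waiting 90 minutes avoids the drop in counts at this dose in mouse small-intestinal organoids, so the design is amended as follows.

1. One passage from each mouse will be divided into four groups of triplicate wells, and the fragments in every well will be counted.

2. The two primary groups will be seeded in normal growth medium and given IFNγ or vehicle after 90 minutes.

3. The other two will receive IFNγ or vehicle within five minutes. They will serve only to show how far the conclusion depends on timing.

4. On day 6, a scorer blind to treatment will count viable organoids and measure their areas. Each well will yield a count per seeded fragment and a median area.

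5. For each outcome, the mean of the IFNγ wells will be divided by that of the vehicle wells from the same mouse and timing. The mouse will be the unit of replication.

We expect a count ratio near one after delayed dosing, while immediate dosing may give a lower one. That pattern will be reported as reduced establishment. Preserved counts do not predict the area result, which remains the open question. Should counts fall at both timings, we will try a 24-hour wait and a lower dose before making any claim about growth.

Otherwise, we will conclude that IFNγ inhibits growth only if organoids dosed at 90 minutes are consistently smaller than their matched controls.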